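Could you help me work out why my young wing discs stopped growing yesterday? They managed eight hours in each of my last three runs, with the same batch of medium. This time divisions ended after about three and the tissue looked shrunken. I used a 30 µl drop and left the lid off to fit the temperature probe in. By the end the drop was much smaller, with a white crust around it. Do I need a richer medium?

No, your drop dried out. The white crust is salt and other solutes left by evaporation, and the increasingly concentrated medium drew water out of the discs and stopped them dividing. An uncovered 30 µl drop can lose much of its volume in a few hours, and this batch has already worked three times.

For the next run, start with fresh discs and the same medium:

1. Put the lid back on. Place the probe in a second dish of water beside the sample, or tape it to the stage close by.
2. Add humidity with a ring of wet tissue inside the dish, clear of the drop.
3. Use more medium if your mount allows, ideally 1 to 2 ml in a 35 mm dish. If you need a small, open drop, cover it completely with halocarbon or embryo-grade mineral oil.

To check the setup without spending discs, leave a dish on the stage for eight hours and weigh it before and after, without the wet tissue. Aim to lose less than about 5% of the medium's weight. Avoid topping up a shrinking drop with medium, because that adds more salt.

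You should get your eight hours back. If the volume holds and the discs still stop early, check that the stage is staying near 25°C.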